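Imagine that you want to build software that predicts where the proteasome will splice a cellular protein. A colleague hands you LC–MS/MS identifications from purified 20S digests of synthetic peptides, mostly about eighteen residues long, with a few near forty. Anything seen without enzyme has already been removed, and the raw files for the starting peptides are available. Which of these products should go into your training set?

Most people would use everything, but that teaches the model where the chemist ended each peptide. Products retaining a substrate's first or last residue are roughly half spliced, against perhaps 13% of internal products. Short substrates therefore exaggerate splicing, despite offering fewer pairings. Separate the classes, check those tentative figures yourself, and train on internal products, preferably from long substrates. Remember, too, that digested synthesis impurities can mimic splicing and escape enzyme-free controls. Exclude products sharing junctions with faulty chains in the starting material, and confirm key examples using independently synthesized substrate.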